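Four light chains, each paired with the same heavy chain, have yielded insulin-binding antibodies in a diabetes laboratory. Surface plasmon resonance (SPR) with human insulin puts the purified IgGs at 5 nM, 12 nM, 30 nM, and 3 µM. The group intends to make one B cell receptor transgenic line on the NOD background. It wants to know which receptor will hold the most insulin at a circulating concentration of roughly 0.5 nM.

Start with how a cell acquires its signal. With R receptors and free insulin at concentration C, simple binding fills a fraction C/(C + KD), where KD = koff/kon. Washing for time w leaves exp(−koff × w) of that insulin in place. Thus:

signal − background ∝ R × C/(C + KD) × exp(−koff × w).

Both rate constants belong to the receptor on the cell. Substituting SPR values assumes that soluble IgG behaves identically, yet a severalfold ranking can invert, even with monomeric insulin and equal R. SPR therefore only separates the micromolar clone from the rest. The equation tells us how to resolve the others.

1. To obtain the relevant constants, express every membrane form. Transduce the light chains into IL-7-cultured marrow from RAG-deficient, heavy-chain transgenic mice. A nonbinding receptor supplies the background.
2. To fix R, gate on a common, narrow range of surface immunoglobulin, stained with a noncrosslinking Fab.
3. To vary C, titrate singly biotinylated insulin, including mouse insulin, from 0.1 nM to 10 µM. Insulin self-associates at the micromolar end.
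4. To exclude label effects, repeat with unlabeled insulin and a noncompeting antibody, keeping w short and constant. Divide the background-subtracted signal by its saturation value. In practice, this reflects retention as well as binding.
5. To isolate koff, load labeled insulin and block rebinding with excess unlabeled insulin. Fit signal = background + amplitude × exp(−koff × t), giving half-life = 0.693/koff.
6. Choose by measured occupancy near 0.5 nM, corroborated by half-life. This result overrides SPR.

Verify function through calcium flux after low-nanomolar biotin-insulin and avidin, with anti-IgM as the positive control. High-dose insulin responses need not track retention. Before breeding, transfer cells into NOD hosts and stain spleen and pancreatic lymph nodes for endogenous insulin after about a week.

The derivation does not predict which way binding will shift. Inversion rests on little evidence, is unconfirmed in animals, and might reflect isotype, membrane context, or SPR error, so each receptor needs its own measurement.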